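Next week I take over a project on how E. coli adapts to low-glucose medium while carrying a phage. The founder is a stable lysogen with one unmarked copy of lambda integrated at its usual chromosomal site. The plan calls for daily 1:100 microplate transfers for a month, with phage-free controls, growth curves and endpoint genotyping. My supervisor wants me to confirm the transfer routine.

Would these lines need fresh uninfected cells each day? That helps with a phage like M13, whose genomes sit outside the chromosome and can dwindle until some daughters inherit none. This lambda is integrated, so it is copied with the chromosome and passed to both daughters. That route to loss is absent, and adding ancestor would only bring unwanted gene flow. I will keep the ordinary routine of 2 µl of culture into 198 µl of medium, and confirm the prophage during the planned genotyping.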